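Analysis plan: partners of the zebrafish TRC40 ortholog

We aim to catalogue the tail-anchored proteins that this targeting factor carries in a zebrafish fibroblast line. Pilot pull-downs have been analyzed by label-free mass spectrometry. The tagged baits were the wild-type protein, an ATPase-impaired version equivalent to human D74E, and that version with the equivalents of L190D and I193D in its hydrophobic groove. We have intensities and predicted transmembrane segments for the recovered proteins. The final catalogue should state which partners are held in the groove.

Candidates will not be rejected merely because they persist with the aspartate bait. The substitutions create a negative patch that may accommodate certain segments, so subtracting this sample as background could remove real clients.

1. Before examining enrichment, we will annotate each transmembrane segment. Mean Kyte–Doolittle hydropathy near or above 2.05, the value for human Sec61β, favors trapping but will not serve as a cutoff. A central histidine will be recorded as predicting retention with aspartates. Backup targeting routes will play no part in this prediction, since Sec61β has them and still needs the groove for trapping.

2. We will add a bait with lysines at both groove positions, equivalent to D74E/L190K/I193K. All four baits and empty vector will be immunoprecipitated from ultracentrifuged cytosol without detergent or crosslinker.

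3. For each partner above background, we will calculate retention as (client/bait in the groove mutant) ÷ (client/bait in the trap). Gains and losses will both be reported and confirmed by blotting, because true clients may shift only about twofold by mass spectrometry.

4. Classification will use both mutants. Loss with aspartates supports ordinary groove binding. Retention with aspartates and loss with lysines suggests charge-sensitive groove binding. Retention or gain with both suggests another mode, possibly chaperoning.

5. We will look for diffuse client staining with each bait and use digitonin washout to test whether that pool is cytosolic.

6. Pathway dependence will be scored separately from client levels after combined TRC40 and WRB depletion. Trapping without a decrease suggests backup routes, while a decrease without trapping may reflect indirect effects or scarce precursor.

The histidine prediction rests on a few related human golgins with overexpressed bait and may not transfer to fish. We will mutate the histidine in retained partners before attributing retention to it. Co-purification alone will not be reported as proof of a targeting intermediate.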